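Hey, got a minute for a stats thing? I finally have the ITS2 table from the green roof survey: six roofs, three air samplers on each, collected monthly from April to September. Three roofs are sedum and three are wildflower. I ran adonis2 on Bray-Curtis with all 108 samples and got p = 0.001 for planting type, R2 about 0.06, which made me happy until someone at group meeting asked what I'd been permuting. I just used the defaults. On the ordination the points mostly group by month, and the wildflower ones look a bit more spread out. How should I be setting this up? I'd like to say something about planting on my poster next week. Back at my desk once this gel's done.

Planting needs testing at the roof level. The defaults shuffled all 108 samples as though independent, but you have three replicates per planting type, so drop that p = 0.001.

Convert to relative abundances, average the samplers within each roof and month, then average the months to get six profiles. Run adonis2(roof_table ~ planting, data = roof_meta, method = "bray"). There are only ten distinct ways to split six roofs into two groups of three, so the smallest possible p is 0.1, however strong the effect. Setting strata = roof won't help, because planting never varies within a roof.

You can test season using the 36 roof-by-month profiles, with roof + month as the model, month as a factor, by = "margin" and permutations blocked by roof. Treat that p as approximate, since neighbouring months are correlated.

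The wider wildflower spread could contribute to the planting signal. Explore it with betadisper within each month, plotting distances by roof, but keep it descriptive.

For the poster, ordinate those 36 profiles with colour for month and shape for planting, and give the roof-level R2 and exact p. If the reanalysis agrees, say: "Communities varied mainly by month. Possible planting differences remain preliminary, with three roofs per type."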